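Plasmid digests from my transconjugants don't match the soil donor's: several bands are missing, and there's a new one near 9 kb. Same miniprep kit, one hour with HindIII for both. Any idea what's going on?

My best bet is that your donor carries several plasmids and only some transferred, which is common with soil isolates. That explains the missing bands, but the new 9 kb band needs another cause. I'd consider these, in order:

1. The plasmid rearranged. An insertion, deletion or fusion can replace old fragments with a new junction fragment, and mating can select a variant too rare to see in the donor. Screen more clones if you need the unaltered form. If transfer is rare (around 10^-7 per donor or lower), split that screen across two or three recipient strains, since the recipient can affect which products you recover. That may not hold for your donor, so compare the digests by recipient.

2. The digest is incomplete. Suspect this if the new band is faint for its size, or some missing bands add up to 9 kb. Preps from different hosts can cut differently despite using the same kit, so include the optional wash and dry the column well.

3. The band belongs to the recipient. If it has its own plasmid, discount those bands or switch to a plasmid-free strain.

4. The hosts methylate differently. HindIII ignores Dam and Dcm, but a soil isolate may protect sites that become cuttable after transfer, releasing 9 kb from a larger fragment. The plasmid itself would be fine.

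One gel should narrow it down. Prep the donor, the unmated recipient and four to six transconjugants, ideally from separate matings. Digest about 500 ng with 10 to 20 units of HindIII for two hours, and run it slowly on 0.7% agarose beside uncut DNA and a second digest, such as EcoRI.

If the band disappears, it was a partial, and if the recipient has it, it's resident. New bands with both enzymes suggest rearrangement, especially if clones differ, while a change confined to HindIII suggests methylation or an altered site. Fewer uncut species in the transconjugants supports selective transfer.

If it's still unclear, get long-read sequence from genomic DNA of the donor and one transconjugant. Miniprep columns recover plasmids above roughly 50 kb poorly, so use alkaline lysis with isopropanol precipitation if your bands add up to that much.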